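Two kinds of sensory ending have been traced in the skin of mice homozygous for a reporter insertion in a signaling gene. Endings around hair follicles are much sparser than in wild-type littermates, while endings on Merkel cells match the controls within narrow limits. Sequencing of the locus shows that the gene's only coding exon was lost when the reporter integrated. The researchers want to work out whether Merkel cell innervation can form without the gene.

A hasty verdict of "inconclusive until retested in a deletion" would discard a valid answer. Suppose a mutant retains a fraction r of normal protein, and an ending forms when r reaches its threshold t. A normal ending then shows only that t ≤ r. When a trap preserves the coding exons, splicing around it can make r positive and hide a real requirement. Here the only coding exon is gone, so r = 0, and therefore t = 0. Report the gene as dispensable for Merkel cell innervation as measured at this age.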